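How can a strong response leave almost no trace in a measurement? The protein DLC1 can shut down a signal, active Rho, along the underside of a blood vessel cell. Grind up the cell, and Rho from other regions swamps the loss.

Neurons driven by alternating current through the cerebellum can fire at two opposite moments per wave. A score that averages their timing cancels one cluster against the other. Each measurement merges parts that behave differently.

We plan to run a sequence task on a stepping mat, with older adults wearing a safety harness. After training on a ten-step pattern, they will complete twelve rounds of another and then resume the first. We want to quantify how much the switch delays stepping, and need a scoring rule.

Early transfer steps may be swamped like the cell's underside, while slow early return steps, counted as baseline, would cancel more of the cost. The switch would seem deceptively easy. Young adults' gaze starts adapting within two or three repetitions, but stepping needs its own check.

1. Plot median correct step latency by round, looking for slowing that fades after either switch.
2. Calculate initial cost as a preset early transfer window, provisionally two rounds, minus the final training rounds.
3. Calculate adaptation as early minus late transfer, less the equivalent training drift.
4. Score recovery separately, keeping the first three return rounds out of any baseline.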